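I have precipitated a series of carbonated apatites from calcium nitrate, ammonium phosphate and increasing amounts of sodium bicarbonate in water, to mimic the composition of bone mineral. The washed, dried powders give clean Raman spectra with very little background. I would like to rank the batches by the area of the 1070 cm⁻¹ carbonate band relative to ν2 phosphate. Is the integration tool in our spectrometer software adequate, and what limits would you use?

Everything in your recipe is an inorganic salt or water, so the powders contain no collagen and ordinary integration is adequate. The ν2 region needs more care in real bone, where a matrix shoulder at about 380–410 cm⁻¹ must be fitted separately and excluded from the mineral area. Nothing in your batches produces that shoulder.

Set a linear baseline between points near 374 and 500 cm⁻¹, and take the area above it from 375 to 500 cm⁻¹. Measure the carbonate band above a local baseline, then divide its area by the ν2 area. Keep all limits fixed throughout the series, and average several spots from each powder.

Tabulate the width of the ν1 band near 960 cm⁻¹ beside each ratio. Carbonate substitution tends to reduce crystallinity, and less crystalline apatite has a relatively larger ν2 area. If the widths change substantially across your series, do not assume that the ratio is strictly proportional to carbonate content.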